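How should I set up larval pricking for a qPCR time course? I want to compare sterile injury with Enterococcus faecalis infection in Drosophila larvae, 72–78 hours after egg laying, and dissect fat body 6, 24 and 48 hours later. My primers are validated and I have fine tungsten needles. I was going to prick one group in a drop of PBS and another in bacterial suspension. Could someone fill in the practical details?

Best answer: Do the pricking under mineral oil. A larva's body is pressurized, and in PBS the gut and fat body regularly burst through the hole, costing you animals and damaging the tissue you want. Expect the same in bacterial suspension, even with a fine needle. Oil keeps the organs inside.

1. Pipette 50 µL of mineral oil onto about eight stacked parafilm sheets.
2. Rinse the larvae and briefly dip the infection group in bacteria. An OD600 of 10 in PBS has worked for E. faecalis, but other species need a dose pilot. The coating still infects under oil.
3. Move the coated larvae into the oil. Put sterile injury and unwounded groups directly into clean pools.
4. Prick the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm.
5. Leave all groups, including the unwounded one, in oil on ice for ten minutes. Cold probably reduces contractions while sealing begins.
6. Return them to fresh food. When sampling wounded groups, take only larvae with a melanized clot at the site.

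Run both controls at all three times, because sterile injury activates immune signaling and can shift fat body lipid metabolism transcripts much as infection does. Host gene induction therefore cannot prove infection. Measure bacterial 16S rRNA relative to a host reference transcript, using uninfected larvae to show the gut flora background.

Oil's advantage rests on qualitative bench experience, and these settings are working values, so pilot your yield. Count and discard larvae with protruding tissue after the hold, then count survivors the next day. If many extrude, check that oil covers the site, then check needle depth. Anyone whose aqueous protocol already works should compare both media before switching.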